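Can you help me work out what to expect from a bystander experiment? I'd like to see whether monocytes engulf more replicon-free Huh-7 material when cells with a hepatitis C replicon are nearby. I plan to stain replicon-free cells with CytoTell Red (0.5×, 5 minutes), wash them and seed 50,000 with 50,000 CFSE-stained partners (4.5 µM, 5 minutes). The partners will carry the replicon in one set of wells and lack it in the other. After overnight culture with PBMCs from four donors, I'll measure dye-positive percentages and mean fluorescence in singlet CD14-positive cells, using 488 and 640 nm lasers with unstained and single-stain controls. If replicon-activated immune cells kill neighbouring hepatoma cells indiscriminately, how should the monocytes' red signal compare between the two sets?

Let's draw the two sets of wells. Each has 50,000 red, replicon-free cells and 50,000 green partners, and only the partners' replicon status changes. If the replicon activates immune cells that then kill indiscriminately, red cells die alongside green ones, and we get more red debris for monocytes to engulf. Without the replicon, we have only background death and uptake.

Now we should ask whether the dyes could fool us. CFSE and CytoTell Red may differ in toxicity, brightness and survival inside a phagosome, which would matter if we compared green uptake directly with red. But we are comparing red with red, on the same cells stained in the same way, with CFSE present in both sets. Dye toxicity or transfer would have to depend strongly on the partners' replicon to create a difference, and we have no reason to expect that. Separate lasers and single-stain controls keep spillover small, while singlet gating removes most attached hepatoma cells.

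Could extra green debris crowd out the red? Monocytes would need to be near their uptake limit, and indiscriminate killing raises both supplies together, so competition is more likely to trim the increase than erase it.

We should therefore see a higher red signal in monocytes from the wells with replicon-bearing partners, comparing within each donor. Both the red-positive percentage and the mean red fluorescence should rise, with the mean being more informative if most control monocytes are already positive. Green should rise too, though not necessarily by the same factor.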